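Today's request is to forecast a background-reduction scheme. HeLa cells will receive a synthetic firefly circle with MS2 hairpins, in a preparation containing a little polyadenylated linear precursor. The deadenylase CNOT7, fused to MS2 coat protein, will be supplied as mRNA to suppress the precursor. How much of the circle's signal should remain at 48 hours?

This scheme borrows its selectivity from an enzyme's substrate preference, although both RNAs will bind the enzyme. Once attached, a protein can repress RNA that it cannot itself digest, probably with help from other cellular machinery. The circle would be hit too, and we might blame the lost light on having had mostly precursor.

I expect roughly a tenth or less to remain. Tethered CNOT7, like DCP1A, can cut synthetic-circle output by over 90%, more than the approximately 40% that the circle-decay factor YTHDF2 gives on plasmid-derived circles. Even inactive CNOT7 represses, so its need for a tail offers no protection.

I'll recommend removing precursor with RNase R and checking purity by electrophoresis. We should reserve CNOT7 for switching the circle off, measuring its effect against Flag-tagged coat protein with a hairpin-free Renilla circle as reference.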